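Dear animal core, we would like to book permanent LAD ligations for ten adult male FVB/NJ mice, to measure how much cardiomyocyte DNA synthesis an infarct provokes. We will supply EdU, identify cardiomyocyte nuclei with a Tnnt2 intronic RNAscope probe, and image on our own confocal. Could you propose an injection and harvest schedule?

Most people would worry about mistaking interstitial nuclei for muscle nuclei, but your intronic probe handles that by marking the nucleus itself. My concern is that you get one brief look at cells that are very reluctant to cycle. If that look is timed for readier cells, slow responders are indistinguishable from those that never respond.

Electrophysiologists meet this in thick, cool spinal slices, where a channel blocker can need over an hour, probably partly because it penetrates slowly. Exposures copied from thin, warm slices make sensitive neurons seem resistant. Your equivalent would be dosing in week one, when interstitial cells proliferate, and concluding that the muscle does nothing.

In this model, cardiomyocyte synthesis is highest at about days 12–15, although nobody knows why. Week one yields roughly a tenth of that, or less. We propose 200 µg EdU intraperitoneally on each of days 12, 13, 14 and 15, with collection on day 17. Positives will still be scarce, near 0.5% in the border zone and 2% among survivors inside the infarct, so score the zones separately and reserve microscope time for about 5,500 border and 1,300 infarct cardiomyocyte nuclei.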